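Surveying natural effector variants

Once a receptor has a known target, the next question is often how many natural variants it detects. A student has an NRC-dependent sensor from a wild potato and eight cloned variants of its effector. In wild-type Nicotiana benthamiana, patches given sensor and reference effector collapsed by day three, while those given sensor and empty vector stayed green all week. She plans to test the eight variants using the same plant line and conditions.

Her plan is sound. A sensor moved between species sometimes activates the recipient's NRC helpers without an effector, and the assay then needs nrc2/3/4 plants supplied with a quiet donor helper. That problem reveals itself as death wherever the sensor is expressed. Here, the sensor with empty vector left the leaf healthy, and the reference effector produced a response. The sensor is therefore both quiet and functional with the resident helpers, and replacing them is unnecessary.

She should co-infiltrate the sensor with each variant in wild-type leaves, keep the bacterial density that already worked, and score at three days. Each leaf should carry the reference combination and the empty-vector control. Each variant should also be expressed without the sensor, to exclude death caused by the effector itself. Repeating the tests across several plants and rotating spot positions guards against differences between leaves.

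A variant that kills only with the sensor is recognized. Before calling a silent variant unrecognized, she should check that its protein accumulates.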